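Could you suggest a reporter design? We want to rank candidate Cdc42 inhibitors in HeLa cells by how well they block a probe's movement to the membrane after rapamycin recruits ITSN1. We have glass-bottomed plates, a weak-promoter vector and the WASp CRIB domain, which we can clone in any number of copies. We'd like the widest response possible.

Be careful with that freedom over copy number. Extra copies can strengthen everything a domain binds, including things one copy barely holds, and a relocation probe is useful only if it starts out free.

Two WASp CRIB domains joined directly are already on the membrane in unstimulated HeLa cells, even at weak expression. Amplified phosphoinositide binding is a plausible but untested explanation. You would probably have less range for ranking, and could mistake a lingering rim for incomplete inhibition.

Start with one CRIB fused to dimericTomato, and also build a version with the fluorescent protein between two CRIBs. Both partly prevent the resting rim. Expect cytosolic depletion of roughly 30% and 20% respectively, against 15% for a plain single domain. Image them before rapamycin beside free fluorescent protein, reject any with a strong rim, and screen with whichever gives the larger depletion over five minutes.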